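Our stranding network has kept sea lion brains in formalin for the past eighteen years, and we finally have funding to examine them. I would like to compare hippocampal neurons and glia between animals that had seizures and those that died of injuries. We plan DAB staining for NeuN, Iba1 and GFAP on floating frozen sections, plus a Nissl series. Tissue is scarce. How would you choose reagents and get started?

Most people would buy a popular monoclonal and optimize it on a recent spare brain. That can select an antibody that fails in the archive, creating false neuronal loss. In human cortex, rabbit monoclonal Abcam ab177487 detects NeuN after a year in formalin, yet may detect almost nothing beyond about five. Mouse monoclonal ab104224 can remain usable for twenty.

Spend your first sections on the oldest and newest injury cases instead. Published experience is inconsistent, and limited human evidence may not transfer to sea lion hippocampus, so this check is essential.

Heat 50-μm sections in 10 mM citrate with 0.05% Tween 20, pH 6.0, in a boiling bath for 20 minutes. After cooling, quenching, permeabilizing and blocking, apply ab104224 at 1:5,000 for 18 hours at room temperature. Detect with biotinylated anti-mouse, avidin-biotin complex and nickel-DAB, timed identically throughout. Switch antibodies if only the older tissue lacks labeled nuclei.

Then pair seizure and injury cases by collection year. Expect storage to dim NeuN, Iba1 and Nissl and possibly boost GFAP, and model any remaining duration effect separately for each stain.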